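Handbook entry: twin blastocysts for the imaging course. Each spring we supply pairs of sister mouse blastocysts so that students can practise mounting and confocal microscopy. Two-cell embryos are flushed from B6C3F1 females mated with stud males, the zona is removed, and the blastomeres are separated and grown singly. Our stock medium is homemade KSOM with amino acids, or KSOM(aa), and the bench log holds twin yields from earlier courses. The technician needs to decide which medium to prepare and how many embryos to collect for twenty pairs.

1. Confirm where the embryos come from. Separated blastomeres of parthenotes can largely fail in KSOM(aa), and they call for a single-step human IVF medium and a pilot of their own. These embryos come from matings, so that combination of parthenogenesis and splitting is absent.
2. Prepare KSOM(aa) as usual, because it is adequate for obtaining blastocysts from split fertilized embryos. They may contain fewer cells than they would in a clinical medium, which does not matter for mounting practice.
3. Take the fraction of collected embryos that gave two usable blastocysts from the bench log. Those records apply because the embryo type, procedure and medium are the same.
4. Divide twenty by that fraction and collect a few extra embryos, since batches vary and students lose some specimens.
5. Culture each blastomere in its own labelled well for about 72 hours, so that sisters remain identifiable.
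6. Log the pairs giving two, one or no blastocysts, which keeps next year's estimate current. No comparison of media is needed.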